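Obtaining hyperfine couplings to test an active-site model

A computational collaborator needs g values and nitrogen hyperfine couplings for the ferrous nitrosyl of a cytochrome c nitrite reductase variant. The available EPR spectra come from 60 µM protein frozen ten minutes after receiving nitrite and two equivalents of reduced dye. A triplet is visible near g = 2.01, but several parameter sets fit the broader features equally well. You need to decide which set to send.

The likely cause is low nitrosyl occupancy, which leaves broad features buried in noise. Refitting cannot recover them. Bound NO dissociates, and turnover exhausts the dye needed to replace it. Variants may also take more than an hour to convert, probably because gradual proximal ligand release draws an uphill reduction onward.

Remake the sample with surplus NO to oppose dissociation. Expect two to three times the signal that dye and nitrite alone sustain.

1. Incubate 60 µM enzyme, 2 mM nitrite and 120 µM reduced indigo tetrasulfonate anaerobically for 30 minutes in 50 mM HEPES, pH 7. Freeze a portion for comparison.
2. Add 30 equivalents of diethylamine NONOate from an oxygen-free 20 mM alkaline stock (pH 11 or above).
3. Keep it capped for a further hour and freeze without admitting air.
4. Verify occupancy by double integration against Cu-EDTA near 100 K at nonsaturating power, since evidence for complete conversion across variants is thin.

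Compare line shapes and fit any six-coordinate component, whose share the donor may change. Tell your collaborator that the mainly five-coordinate product may lie outside the catalytic cycle.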